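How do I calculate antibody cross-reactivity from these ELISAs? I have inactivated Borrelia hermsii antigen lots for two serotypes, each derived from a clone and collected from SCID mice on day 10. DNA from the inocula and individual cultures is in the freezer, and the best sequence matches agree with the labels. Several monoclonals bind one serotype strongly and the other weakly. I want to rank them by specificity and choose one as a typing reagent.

Establish what is in the antigen before calculating anything. B. hermsii switches its expressed vmp gene spontaneously, and in SCID mice the variants accumulate alongside the founder. Expect most day-10 cultures to be mixed. A perfectly specific antibody could therefore bind the other lot because its target is present there. Multiplying switching rate by generations predicts a few percent at most, but that is not a dependable assurance of purity.

1. Amplify the vmp expression locus from every culture and both inocula separately.
2. Run undigested and digested products together. Once you exclude partial digestion, extra bands or fragment sizes totaling more than the amplicon suggest a mixture.
3. Open the chromatograms and look for overlapping peaks. A best match can conceal a minority sequence.
4. Resolve doubtful samples by deep sequencing or amplicon cloning. With n clones, the chance of detecting a variant at fraction f is 1 − (1 − f)^n. You need about 60 for a 95 percent chance at 5 percent abundance.
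5. Replace unsuitable antigen, which is the step that matters most. Recombinant Vmp is a good choice for strict specificity. Otherwise, request earlier harvests or recloned, retyped material. Day 3 is a candidate borrowed from immunocompetent mice, so the supplier should check it with serial SCID samples. Material grown only in culture also needs typing.
6. Pool only material that meets your purity requirement, and confirm the protein by immunoblot.
7. Repeat the titrations with equal Vmp coating. For comparable curves, percent cross-reactivity is 100 × EC50 on the intended antigen ÷ EC50 on the other antigen. Favor strong binders with low values, and report a bound if the weaker curve never reaches its midpoint.

The evidence on timing is limited, and the effect of these mixtures on serology is unmeasured. Your weak binding could be real, which retesting on defined antigen will show.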